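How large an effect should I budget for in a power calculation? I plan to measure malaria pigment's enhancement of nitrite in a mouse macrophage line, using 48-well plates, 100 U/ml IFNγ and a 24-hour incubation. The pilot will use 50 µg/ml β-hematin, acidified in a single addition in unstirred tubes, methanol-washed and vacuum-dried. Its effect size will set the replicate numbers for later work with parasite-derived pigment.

You're proposing to carry an effect size from one particulate material to another on the strength of shared chemistry. Such transfers are unreliable when particle dimensions differ, because the share of the material that cells can touch rises as the particles shrink.

Your tubes will probably yield irregular clusters of 0.06–0.14 µm crystallites, whereas parasite crystals span about 0.5–1 µm. Expect nitrite around three times the IFNγ-only value, against around twice for parasite-sized synthetic crystals, bearing in mind that these figures come from a single line. Surface area is the suspected cause, but the response doesn't scale in proportion, so it offers no correction factor. With double the increment, your pilot would suggest too few replicates for the larger synthetic crystals.

For natural pigment, even the direction of the error is open. It has bound lipids and can stimulate more than acid-precipitated hemozoin, although the evidence is limited and crystal size is unaccounted for.

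I'd pilot with both size-controlled crystals and the natural material. Dissolve the hemin with 30 minutes of gentle stirring, keep stirring as you add propionic acid dropwise over 20 minutes to pH 4, and let it stand at 70°C for 18 hours. Check the washed product for uniform 0.8–1.0 µm crystals by scanning electron microscopy. Then test both at equal heme doses, and base your replicate numbers on the natural pigment's own effect and scatter.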